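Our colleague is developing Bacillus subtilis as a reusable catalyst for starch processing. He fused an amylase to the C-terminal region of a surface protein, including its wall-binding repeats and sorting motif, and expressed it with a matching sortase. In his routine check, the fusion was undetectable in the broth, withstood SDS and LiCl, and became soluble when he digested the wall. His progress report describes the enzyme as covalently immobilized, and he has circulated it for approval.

The fusion still contains wall-binding repeats, which could hold it in place even if the sortase never acted. Strong non-covalent binding can outlast detergent and salt, and digestion would release the enzyme either way. Removing the repeats would not by itself validate the assay, because retention can also occur for unexplained reasons.

He should build the same fusion with only the sorting motif disabled and process both strains together, using cells without the fusion to check the antibody. The comparison needs broth plus separate treatments with 0.5% SDS at 25 °C for 90 minutes, 1 M LiCl at 42 °C for an hour, plain buffer, and mutanolysin in 0.5 M sucrose containing protease inhibitors. He should equalize cell equivalents and show that a known non-covalent wall protein washes off.

More mutant fusion in the broth or washes would justify "motif-dependent anchoring," even with much left in the digest. Identical profiles would call for boiling purified walls in SDS or identifying the linked peptide by mass spectrometry. Until then, the report should say "tightly associated with the wall."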